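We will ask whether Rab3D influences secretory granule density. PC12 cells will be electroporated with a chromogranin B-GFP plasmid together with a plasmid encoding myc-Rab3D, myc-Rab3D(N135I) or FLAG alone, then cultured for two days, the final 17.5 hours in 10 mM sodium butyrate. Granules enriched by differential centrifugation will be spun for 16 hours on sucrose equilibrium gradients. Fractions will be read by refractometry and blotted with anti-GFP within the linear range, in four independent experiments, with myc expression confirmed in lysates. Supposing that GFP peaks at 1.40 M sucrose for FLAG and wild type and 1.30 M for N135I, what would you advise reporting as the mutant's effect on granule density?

I am really measuring where membrane-enclosed chromogranin B-GFP comes to rest in sucrose. After 16 hours, that should reflect buoyant density, largely independent of granule size or number. Untransfected cells contribute no GFP, but I wonder about cells that received the marker without the Rab3D plasmid, since a myc blot of lysates cannot show overlap cell by cell. Their granules would sit at 1.40 M and could hide a shift if they supplied most of the signal. However, plasmids electroporated together usually enter the same cells, and here the peak itself has moved. An unperturbed minority would add a dense shoulder or make me underestimate the effect. It could not create a lighter peak.

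Could something else put GFP at 1.30 M? Overexpression boosted by butyrate might leave some marker in the ER or Golgi. That pool would have to outweigh the granule signal, and do so only with the mutant. Two days of expression allows ample granule accumulation, the preparation is enriched for granules, and both controls share the butyrate treatment, so I think this unlikely. If N135I did nothing, I would expect all three peaks to coincide, with refractometry correcting for differences between gradients.

I would therefore report that Rab3D(N135I) lowers the buoyant density of chromogranin B-GFP-containing granules, shifting the peak from 1.40 to 1.30 M sucrose (roughly 1.18 to 1.17 g/mL), while wild-type Rab3D causes no detectable shift. This is consistent with impaired granule maturation, although the gradient alone does not establish the mechanism.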